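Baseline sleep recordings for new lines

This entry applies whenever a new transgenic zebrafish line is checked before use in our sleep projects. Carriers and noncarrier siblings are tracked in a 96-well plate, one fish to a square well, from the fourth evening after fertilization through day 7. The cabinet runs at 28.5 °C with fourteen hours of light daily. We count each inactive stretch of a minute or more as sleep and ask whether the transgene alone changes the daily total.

1. Load more larvae than you need, with medium up to the rims, because some wells will be lost.
2. Dry the rims and press down optical adhesive film to stop evaporation. Larvae cope with this despite the seeming lack of air.
3. Keep the film on throughout. Topping up open wells still lets salinity seesaw daily, which is a plausible, unconfirmed reason for their reportedly poorer behavior.
4. Reject wells showing bubbles before or after recording, because bubbles can impair tracking.
5. Check that noncarriers keep a clear day-night rhythm, since support for sealing comes from experience alone.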